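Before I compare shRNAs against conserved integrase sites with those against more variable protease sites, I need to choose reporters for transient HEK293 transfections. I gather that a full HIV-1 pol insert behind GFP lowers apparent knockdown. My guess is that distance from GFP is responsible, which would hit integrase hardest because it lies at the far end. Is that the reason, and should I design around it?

I should design around the effect, because most Pol hairpins do score lower on long inserts, by about 15 percentage points on average. My explanation is plausible but unconfirmed. Distant sites tend to look weaker, with wide scatter, yet overall length or neighbouring viral sequence could be responsible. I cannot claim that integrase would suffer most, or calculate a distance correction.

Shortening helps regardless of the cause. I will assay each hairpin on its own 425–650 bp fragment directly behind GFP, then confirm the best from both regions on the native transcript.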